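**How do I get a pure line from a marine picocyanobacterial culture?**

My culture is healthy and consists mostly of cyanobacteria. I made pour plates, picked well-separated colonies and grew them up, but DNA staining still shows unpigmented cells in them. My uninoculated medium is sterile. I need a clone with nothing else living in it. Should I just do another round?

Another round may end the same way, probably because heterotrophs swim through soft agar to the colonies. Simply diluting them away is unreliable too, since isolated cyanobacteria often need their help, and antioxidants only partly substitute.

Try filter plating. Make your seawater medium with 0.3% low-melting-point agarose, 1 mM fresh sulfite and 6 mM bicarbonate. At 35°C, stir in 100,000 cells/mL of a growing helper, which can be a heterotroph isolated from your own culture. When the gel has set, add a 0.2 µm polyethersulfone filter and straight away spot 10 µL drops averaging 1.25 cyanobacteria each.

The crucial step is leaving the plate open in a laminar flow hood until the drops are completely dry, usually 30–60 minutes. This strands contaminants where they land, while the helpers still exchange chemicals from underneath.

Seal, incubate upright for four to six weeks, and count. Colony numbers close to the cell input support clonality. Pick plenty and screen with marine broth and SYBR staining. Usually over half are clean, although some strains fail and the advantage over pour plates hasn't been quantified.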